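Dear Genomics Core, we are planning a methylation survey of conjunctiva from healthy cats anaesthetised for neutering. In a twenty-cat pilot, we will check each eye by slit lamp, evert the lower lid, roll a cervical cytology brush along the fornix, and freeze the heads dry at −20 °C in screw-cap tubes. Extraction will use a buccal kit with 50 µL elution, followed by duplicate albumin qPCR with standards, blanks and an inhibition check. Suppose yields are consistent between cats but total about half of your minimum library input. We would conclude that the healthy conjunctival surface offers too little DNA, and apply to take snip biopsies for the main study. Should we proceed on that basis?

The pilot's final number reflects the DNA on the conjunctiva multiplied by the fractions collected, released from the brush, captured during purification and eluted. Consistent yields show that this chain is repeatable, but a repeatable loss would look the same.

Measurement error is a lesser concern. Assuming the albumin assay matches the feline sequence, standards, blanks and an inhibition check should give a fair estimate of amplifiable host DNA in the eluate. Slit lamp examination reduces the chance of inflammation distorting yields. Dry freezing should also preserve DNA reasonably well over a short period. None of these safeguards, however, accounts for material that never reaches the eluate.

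Does the brush pick up a fair share of the cells in the first place? It was designed for a human cervix, and a cat's fornix is a shallow, narrow pocket. Stiff bristles should detach cells wherever they touch, but a bulky head may touch little of the mucosa, and widely spaced bristles may hold a scant film of cells poorly. That would happen in every cat, giving just the low, consistent yield you describe, and no improvement in extraction could recover cells left in the eye. A small flocked swab should fit the pocket better, and its dense, short fibres are made to take up and release small samples. It is less abrasive, so a gain is not certain, but you need only twofold.

Do not apply for biopsies yet, since they would wound healthy cats on the evidence of one device. In the twenty pilot cats, use the brush on one eye and a small flocked swab on the other, randomising sides and processing both identically. Compare albumin yields within each cat, and use the swab for the main study if it reaches the library minimum.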